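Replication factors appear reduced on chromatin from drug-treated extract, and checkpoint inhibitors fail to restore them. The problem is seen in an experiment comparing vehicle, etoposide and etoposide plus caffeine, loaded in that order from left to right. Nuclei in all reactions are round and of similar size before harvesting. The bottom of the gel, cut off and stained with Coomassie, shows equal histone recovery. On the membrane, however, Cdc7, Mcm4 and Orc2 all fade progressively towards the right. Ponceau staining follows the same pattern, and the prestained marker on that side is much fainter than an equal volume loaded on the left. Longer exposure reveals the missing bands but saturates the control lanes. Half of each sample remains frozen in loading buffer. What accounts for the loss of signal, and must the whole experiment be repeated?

This is almost certainly uneven transfer, and you only need to rerun the gel. The marker is the giveaway, since no drug could make it fade, and equal histones argue against lost chromatin. The likely causes are:

1. Poor contact on the right, from worn sponges or a warped cassette. Replace the pads, roll out bubbles and check that the sandwich is evenly tight.
2. Incomplete wetting or immersion. Wet PVDF fully in methanol, equilibrate it in transfer buffer and cover the whole cassette.
3. An uneven field from dirty or damaged electrodes. Clean them or borrow another unit.

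If you still have the transferred gel, stain it with Coomassie. Extra protein remaining on the right confirms poor transfer.

Before risking your samples, transfer a test gel with equal marker across it. If one side still fades, change apparatus. Then heat the frozen samples briefly, spin, and load half of what remains if sensitivity allows, in a different order with marker on both sides. Wet transfer at 100 V for 60 to 90 minutes with cooling, and check Ponceau before blocking.

Orc2 should now be roughly level, letting you judge Cdc7 and Mcm4 against it on unsaturated exposures. Draw no conclusion about caffeine rescue from the first blot, because those lanes transferred worst.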